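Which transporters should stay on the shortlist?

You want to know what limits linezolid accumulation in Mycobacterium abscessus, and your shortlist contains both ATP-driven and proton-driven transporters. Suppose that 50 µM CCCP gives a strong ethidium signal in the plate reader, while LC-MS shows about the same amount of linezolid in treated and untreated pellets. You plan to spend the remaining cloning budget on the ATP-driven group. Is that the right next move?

Keep both groups. This pattern can occur even when a protein from a proton-driven family limits the drug, as MAB_2303 does for linezolid in ATCC19977.

Your ethidium control does not validate the drug assay, which typically involves about 40-fold denser cells, a longer incubation and washes. CCCP might fail under those conditions, or the two substrates might depend differently on the gradient.

First match the assays. From a single culture, measure ethidium and linezolid with and without CCCP at the density, medium and duration used for LC-MS. If the dye no longer responds, try reducing the density or titrating CCCP.

Then test the genes. This route is practicable, though not established as a more accurate test of efflux.

1. Confirm that knocking down each candidate increases linezolid sensitivity.
2. Deplete for 18–24 hours by inducible CRISPR interference. Run uninduced, non-targeting and same-family non-hit controls.
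3. Treat half of every culture with paraformaldehyde for one hour, using 2% for ethidium and 4% for LC-MS. Verify, at 4% as well, that fixation removes the ethidium response to CCCP while a known wall defect raises ethidium in live and fixed cells.
4. Give cells at OD600 7.5 four hours with 20 µM drug, followed by two cold washes and LC-MS. Using signals normalized to an internal standard, compute A = pellet signal / (initial medium signal × optical density).
5. Work out A(depleted) / A(undepleted) separately for live and fixed biological replicates. Values above one in live cells alone point toward efflux, and values above one in both point toward leakiness. Assess permeability independently with calcein AM.
6. Restore a guide-resistant operon and compare it with a predicted inactive version expressed at a similar level. Judge rescue by drug content, because growth may partly return with no detectable fall in linezolid.

These results cannot prove export, since a protein could restrict entry in a way that fixation hides. Log the original reading as "no detectable CCCP effect" and budget for knockdowns in both groups.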